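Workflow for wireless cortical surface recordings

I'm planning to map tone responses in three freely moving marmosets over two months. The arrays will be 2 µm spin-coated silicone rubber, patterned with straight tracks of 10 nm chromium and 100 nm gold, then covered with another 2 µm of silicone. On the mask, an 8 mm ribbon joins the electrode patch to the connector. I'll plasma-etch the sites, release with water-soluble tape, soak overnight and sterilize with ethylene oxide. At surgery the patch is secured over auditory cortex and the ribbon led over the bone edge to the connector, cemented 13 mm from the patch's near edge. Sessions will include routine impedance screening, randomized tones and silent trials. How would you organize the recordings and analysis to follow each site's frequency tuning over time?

Gold sandwiched midway through 4 µm of silicone tolerates bending because it is barely strained there. Stretching is different: straight tracks elongate with the rubber and typically start cracking at a few percent.

Your 8 mm ribbon must span at least 13 mm, which is over 60% stretch before allowing for the bone edge. The silicone may reach, but expect open or unstable tracks, leaving little tuning to follow. Impedance screening would only reveal the damage.

Redraw the ribbon at roughly 20 mm to leave slack, and check continuity on a skull model. Then record weekly, comparing each site's high-gamma tuning curve and best frequency across sessions against its within-session variability.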